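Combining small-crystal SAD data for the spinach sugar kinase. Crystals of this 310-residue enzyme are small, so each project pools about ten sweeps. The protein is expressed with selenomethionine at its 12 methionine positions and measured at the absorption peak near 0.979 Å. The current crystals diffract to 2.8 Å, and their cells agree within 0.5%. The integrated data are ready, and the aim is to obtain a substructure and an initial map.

Conventional scaling becomes a hazard when Bijvoet differences are only about 1%, as in weak native sulfur SAD. Residual errors can then bury the signal, which calls for local scaling and anomalous weighting in phenix.scale_and_merge. These crystals contain selenium measured at its peak, so the differences should be several times larger. Use the standard procedure.

1. Check symmetry and consistent indexing with POINTLESS, because mismatched indexing would average unrelated reflections.
2. Scale and merge in AIMLESS with Friedel mates separate. Its usual corrections are adequate for a signal this strong.
3. Inspect the batch statistics and remove badly damaged frames or truly non-isomorphous crystals, since these add systematic error.
4. Run SHELXC and cut the search data where d″/σ falls to about 1.3, because weaker shells contribute mostly noise.
5. Search for about 12 selenium sites per molecule in SHELXD. A separate group with high CCall and CCweak indicates a likely solution.
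6. Perform density modification in both hands, because the search cannot distinguish them, and build into the interpretable map.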